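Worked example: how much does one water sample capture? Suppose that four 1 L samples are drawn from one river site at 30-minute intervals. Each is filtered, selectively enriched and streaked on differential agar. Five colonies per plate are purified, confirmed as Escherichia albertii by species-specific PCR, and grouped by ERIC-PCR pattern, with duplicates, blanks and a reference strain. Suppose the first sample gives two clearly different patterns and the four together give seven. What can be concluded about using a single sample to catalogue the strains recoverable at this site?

The first sample recovered two of the seven patterns seen, or about 29%. ERIC-PCR has limited resolution, so could different strains be hiding within one pattern? They could, but that would make seven an underestimate. It cannot erase the differences already seen: five reproducible patterns appeared among the later isolates and were absent from the first set. Limited resolution would matter if we claimed that a recurring pattern was one persistent clone, but this comparison needs no such claim.

The unit being tested is one litre, enriched once, with five colonies picked. It can reveal at most five patterns, and enrichment may favour some strains. The additional types could therefore reflect either changes in the passing water or simply examining twenty colonies instead of five. Either way, the single-sample procedure missed them.

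One sample processed this way is insufficient to catalogue the site. At least seven distinguishable types were recoverable within 90 minutes, and the first sample missed five. A catalogue needs repeated sampling, continued until new patterns become rare.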